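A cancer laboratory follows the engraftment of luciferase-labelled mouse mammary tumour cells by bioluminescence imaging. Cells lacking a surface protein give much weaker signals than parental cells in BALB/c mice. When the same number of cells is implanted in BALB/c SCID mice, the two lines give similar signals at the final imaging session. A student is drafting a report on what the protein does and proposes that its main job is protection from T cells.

**Question 1. Do the images establish the student's proposal?**

No. They show only that no difference was detected at one cell dose. In a permissive host, a generous inoculum may let poorly engrafting cells establish and catch up as growth levels off. A defect in attachment or resistance to innate defences could therefore be hidden, and tenfold fewer cells might reverse the conclusion. This warning rests on limited bacterial evidence, and the ceiling explanation is untested, so it needs checking with these cells.

**Question 2. What should the laboratory do next?**

The essential step is to implant each line in SCID mice at the usual number and at one or more lower numbers, going down at least tenfold. Choose a dose at which parental cells engraft reliably, their signal is well above background, and the lines separate. Repeat that comparison in about ten fresh mice per group, including knockout cells with the gene restored. Report all doses, and state the range tested if none separates the lines.

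**Question 3. How can the contribution of adaptive immunity be judged?**

Run both hosts at identical doses. For each host and dose, subtract the knockout's mean log10 signal from the parent's, then test the line-by-host interaction at each dose. A larger gap in normal mice supports an adaptive contribution. An undetectable knockout signal makes that gap a lower bound.

Also image the implantation site in normal mice during the first few days, before adaptive responses develop. Measure antibodies later if the parental line normally elicits them, since their absence may indicate that the graft never established.

A gap in SCID mice shows a function independent of adaptive immunity, although evasion could be an additional role. Immune dependence becomes credible if the lines remain equivalent near the parent's engraftment threshold and diverge in normal mice only as adaptive responses arise.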